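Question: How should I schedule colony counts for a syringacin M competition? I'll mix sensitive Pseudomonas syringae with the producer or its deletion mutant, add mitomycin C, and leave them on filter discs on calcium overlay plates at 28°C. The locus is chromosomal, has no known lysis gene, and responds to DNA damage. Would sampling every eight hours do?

Best answer: Your schedule assumes that a protein, once made, gets where it acts. Delivery can need conditions of its own. In leaf cells kept dark, a chloroplast protein can stall short of its membrane, probably because insertion needs a light-driven proton gradient.

Your bacteriocin probably stalls inside the producer. Mitomycin C raises transcription without giving suppression, so even frequent counts would suggest that the gene does nothing.

Skip induction and schedule around drying, which releases the protein. Spot at 5 pm on Monday. At 9 am on Tuesday, move the discs to an empty dish at 33% humidity, leaving some undried as controls. At 1 pm, transfer them unrinsed to fresh calcium plates to regrow. Plate for counts at 5 pm on Wednesday, comparing sensitive survivors between producer and mutant mixtures.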